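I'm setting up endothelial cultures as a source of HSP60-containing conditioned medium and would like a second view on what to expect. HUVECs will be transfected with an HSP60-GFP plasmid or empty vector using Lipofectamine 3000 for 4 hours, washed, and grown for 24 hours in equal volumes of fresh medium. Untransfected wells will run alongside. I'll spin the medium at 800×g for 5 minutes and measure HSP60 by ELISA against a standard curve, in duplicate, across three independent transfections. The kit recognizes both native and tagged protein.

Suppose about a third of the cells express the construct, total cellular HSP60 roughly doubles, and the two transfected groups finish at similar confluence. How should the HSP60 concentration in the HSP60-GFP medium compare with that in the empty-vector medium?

Let's start with rough amounts. If we have 200,000 cells containing 40 µg of protein, and HSP60 makes up a few tenths of a percent, we have around 100 ng. Releasing 1–5% into 2 mL gives 0.5–2.5 ng/mL, which suits a sensitive ELISA. The doubling already averages over expressing and non-expressing cells, so we don't divide by three again.

Could leakage from lipofection swamp the difference? Both groups receive reagent and DNA, and similar confluence argues against a large difference in cell loss. Damaged cells also release whatever HSP60 they contain, so leakage should broadly track the larger pool. The 800×g spin leaves vesicles and some mitochondrial debris, so we are measuring total release rather than secretion specifically.

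Next we consider timing. The construct takes hours to express, while the medium collects native HSP60 from the start. If the cellular pool climbs steadily to double, its average over the collection period is only about 1.5-fold. That trims the difference without removing it.

We should therefore expect more HSP60 in the HSP60-GFP medium, roughly 1.5 to 2 times the empty-vector concentration. The untransfected wells will show how much release comes from transfection itself.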